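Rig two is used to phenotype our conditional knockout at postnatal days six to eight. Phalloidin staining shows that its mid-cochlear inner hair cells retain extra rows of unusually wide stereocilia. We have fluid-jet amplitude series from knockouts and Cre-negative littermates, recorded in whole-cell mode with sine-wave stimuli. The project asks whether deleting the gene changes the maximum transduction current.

Steps 3 and 4 matter most. Gentle sine waves can underdrive these bundles and forceful ones can break them, so an amplitude series alone may conceal a real increase in the knockout.

1. **Build a three-part sweep.** Place a sustained step toward the tallest row between two identical bursts, so that each cell provides its own reference. Provisional settings are five cycles at 50 Hz, a 100 ms step, and sweeps several seconds apart.
2. **Settle the timing in pilot cells.** Test burst two with the offset still on and just after release, and log drives that separate rows. Adopt one timing throughout so that the genotypes are comparable.
3. **Find a safe amplitude and lock it.** Watch the bundle as you increase the sine wave. Stop when the current flattens, or earlier if you approach a damaging drive, because splitting destroys the current you want to measure.
4. **Seek further current with the offset.** Begin around 25% of the sine wave's peak drive. Advance carefully, keeping the rows together, until burst two gains nothing more. The offset can recruit channels despite an apparent plateau.
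5. **Run the controls.** Omit the step in some sweeps to see whether repetition alone changes the response. If the offset stays on, verify closure in the negative half-cycle, since incomplete closure shrinks the peak-to-peak value.
6. **Replay a small stimulus.** This exposes lasting current loss. Remove everything recorded after such loss or after visible splitting.
7. **Compare R = I2/I1 across genotypes.** I1 and I2 are the mean peak-to-peak currents of bursts one and two. R above one suggests incomplete recruitment in burst one. R around one with flat-topped responses supports saturation. R below one suggests adaptation, rundown or damage.
8. **Report I1, I2 and R.** Use the largest reproducible current as the maximum, labelling unsaturated values as lower bounds. The procedure rests on sparse evidence, so judge the gain from our own ratios. It cannot locate channels or guarantee that all have opened.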